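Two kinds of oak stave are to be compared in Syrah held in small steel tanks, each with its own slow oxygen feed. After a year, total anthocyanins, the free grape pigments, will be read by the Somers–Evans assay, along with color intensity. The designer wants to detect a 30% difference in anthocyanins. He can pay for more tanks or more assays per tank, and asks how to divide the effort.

A reading combines the treatment mean with three deviations, belonging to the tank, the draw and the assay. Call their standard deviations B, S and A, as percentages of the mean. With m draws per tank and r assays per draw, independent variances add, so the coefficient of variation among tank averages satisfies

CV² = B² + S²/m + A²/(mr).

Extra assays shrink only the last term. In low-anthocyanin Touriga Franca aged a year in new French oak barrels, Somers–Evans repeats vary by about 15%, while barrels vary by 30–50%, roughly ten times more than they do in color intensity. Removing all of a 15% assay error from a 40% total still leaves √(40² − 15²), or about 37%.

With n tanks per treatment, the difference between means has a standard error of CV × √(2/n). For 80% power at 5% significance, the true percent difference d must span 1.96 + 0.84 = 2.8 standard errors. Hence

n ≈ 2 × (2.8 × CV/d)².

The barrel figures are not established for oxygen-fed Syrah. Were its CV 40%, however, detecting 30% would take about 28 tanks per stave type. The designer therefore needs his own CV first.

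1. Take two separate draws from five or six matched tanks of similar wine near final age.
2. Run Somers–Evans in triplicate, with each tank's draws on different days.
3. Analyze the same draws by liquid chromatography, which can yield 3–10% in other barrel-aged reds, and calculate both between-tank CVs.
4. Keep Somers–Evans at about 10% or less.
5. If it is higher and draws differ as much as tanks, repair handling and daily assay consistency, then repeat.
6. If draws agree, try chromatography first when only Somers–Evans scatters, and plan more tanks when both do.

He should insert the largest CV among his essential measures and fund that many tanks. If he cannot, he should accept wider intervals, or judge the staves on color intensity if color is what matters to him.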